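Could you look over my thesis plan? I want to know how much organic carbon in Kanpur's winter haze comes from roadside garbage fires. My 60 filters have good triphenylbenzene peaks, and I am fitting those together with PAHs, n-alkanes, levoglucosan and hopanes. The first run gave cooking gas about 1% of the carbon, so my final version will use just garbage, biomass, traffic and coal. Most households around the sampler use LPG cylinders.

Keep cooking gas in the final version. That 1% may carry a large share of your PAHs, and garbage would need much more carbon to replace them. Even well-measured triphenylbenzene can be outweighed by the shared markers, letting garbage climb by about one to two thirds.

Treat the four-source version as a sensitivity test with identical settings, since this range is only tentative. Check it for overpredicted triphenylbenzene. It may show nearly unchanged fit statistics and explain more of the carbon without being any more accurate.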